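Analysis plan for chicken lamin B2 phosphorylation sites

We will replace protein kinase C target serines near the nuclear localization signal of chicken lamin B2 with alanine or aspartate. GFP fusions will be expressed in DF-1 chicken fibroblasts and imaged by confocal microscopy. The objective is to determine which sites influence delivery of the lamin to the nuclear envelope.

Scoring rims alone could wrongly dismiss a site. In human cells, the CaaX farnesylation motif largely conceals a fly lamin phosphomimetic's poor nuclear accumulation. Whether that extends to chicken lamin is open, so we will express wild type and all mutants in DF-1 cells with CaaX both intact and disabled.

We will score cytoplasmic and rim signal against the corresponding wild type at comparable expression. Differences arising only, or much more strongly, without CaaX will be reported as masking. A site will be recorded as having no detected effect only if its mutants match wild type in both backgrounds.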